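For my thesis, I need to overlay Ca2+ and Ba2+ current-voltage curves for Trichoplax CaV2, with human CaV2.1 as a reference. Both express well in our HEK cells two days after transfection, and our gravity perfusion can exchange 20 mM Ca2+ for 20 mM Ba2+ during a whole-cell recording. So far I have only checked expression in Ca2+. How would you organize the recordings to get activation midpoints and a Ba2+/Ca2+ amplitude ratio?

Most people would run ascending steps in each bath, then lengthen the rests or discard cells if the current faded. That fails here because Trichoplax CaV2 loses Ba2+ current over successive pulses even when it rests for 60 s at -100 mV. Later steps read too small, the midpoint probably shifts negative, and the ratio becomes unstable.

The essential change is to precede every test step with 50 ms at -200 mV, which halts the loss.

1. Build a sweep with a brief -100 mV baseline, the 50 ms prepulse, an immediate jump to the test voltage, and a return to -100 mV. Try a 200 ms test, making sure the current peaks within it.
2. Leave 30 s between sweeps. Ordinary recovery from prolonged inactivation is also slow, so speed up only if repeated responses remain equal.
3. Validate the waveform by repeating a +10 mV step with and without the prepulse in each ion. Plot peaks against pulse number. The prepulse should level the Trichoplax Ba2+ series without altering Ca2+ currents or human CaV2.1.
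4. For paired curves, select cells with about 100 pA of Ca2+ current, which limits voltage error as the current grows in Ba2+.
5. Record from -50 to +80 mV in Ca2+, exchange the bath completely, and repeat in Ba2+. Keep the prepulse for both ions and both channels.
6. Inspect leak on every sweep, since seals can suffer at -200 mV.
7. Divide each cell's maximal Ba2+ current by its maximal Ca2+ current. Expect roughly 1.5 for Trichoplax. For midpoints, divide each peak by its driving force and fit a Boltzmann function.

The mechanism is unknown, and these settings may not be the best possible, so keep the validation step. A decline that appears in both ions or continues despite the prepulse probably has a different source.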